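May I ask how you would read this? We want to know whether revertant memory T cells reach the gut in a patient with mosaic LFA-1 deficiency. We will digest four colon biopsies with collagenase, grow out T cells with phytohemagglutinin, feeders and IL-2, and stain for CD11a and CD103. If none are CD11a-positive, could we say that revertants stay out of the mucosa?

To be counted in your design, a cell must both be in the tissue and multiply in a dish. Whenever detection requires outgrowth, a resident that cannot divide looks the same as one that was never there.

Deficient T cells from the biopsies could therefore swamp any revertants, and you would report a failure of homing that was really a failure of growth.

In blood from the few such patients examined, revertant memory cells can fail to proliferate with phytohemagglutinin or CD3/CD28, and virtually disappear as deficient cells expand. I suspect the same of gut cells, though that is unestablished.

Stain the fresh digest instead, acquiring enough events to separate rare positives from background. Sort any positives directly for sequencing, without trying to expand them. Restaining a cultured portion should show whether loss occurs, but judge residence from the uncultured digest.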